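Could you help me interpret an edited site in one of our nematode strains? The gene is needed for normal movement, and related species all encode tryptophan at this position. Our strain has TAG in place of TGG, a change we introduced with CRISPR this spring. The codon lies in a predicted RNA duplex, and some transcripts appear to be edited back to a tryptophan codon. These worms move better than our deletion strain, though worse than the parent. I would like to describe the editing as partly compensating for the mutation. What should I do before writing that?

Your reading is the natural one, and ordinary rescue controls are enough to test it.

Calling restorative editing compensatory becomes risky when an editable A has persisted over evolutionary time. An ancestral G then shows only that G used to be acceptable, and selection might since have favoured having both products. For such sites, one keeps the whole set, bounds how many would prefer G if editability had no value, and checks whether the implied substitutions occurred. That evidence is mixed even in cephalopods, so anyone relying on it should vary the species sampled and the criterion for ancestral editing.

You made this A yourselves this spring. It has no history of being maintained for its editability, and the G-bearing parent is available for direct comparison. Proceed as follows.

1. Sequence genomic DNA to confirm that the strain is homozygous. A surviving G allele would imitate editing.

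2. Outcross the strain or use independently made lines, so that background mutations cannot explain its movement.

3. Quantify G in cDNA from independent, age-matched cultures, including controls without reverse transcriptase. Decay of transcripts that retain the stop can inflate the apparent editing level.

4. Cross the allele into an adr-2 null background. The G signal should disappear, and movement should fall towards that of the deletion strain. Include adr-2 mutants with the normal gene to account for other effects of losing editing.

5. Repair the codon to TGG and confirm that movement returns to the parental level.

6. Score all genotypes blind and side by side, and check for full-length protein if you have a suitable antibody.

If the residual function depends on editing and genomic G restores normal movement, write that editing partly compensates for the introduced stop codon.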